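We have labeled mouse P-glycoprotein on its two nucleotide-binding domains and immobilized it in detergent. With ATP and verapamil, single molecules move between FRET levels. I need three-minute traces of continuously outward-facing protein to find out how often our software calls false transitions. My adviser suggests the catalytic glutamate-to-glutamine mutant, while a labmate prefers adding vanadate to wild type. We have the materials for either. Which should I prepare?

Prepare both and time them, because any real opening would be counted as a software error. Closed mutant structures show only that closure is common. The mutation traps TmrAB for tens of minutes but does not extend bovine MRP1's roughly 30-second closures. Whether vanadate keeps your protein mostly closed in detergent is unsettled.

1. Supply mutant and wild type with 5 mM Mg-ATP and saturating verapamil throughout. Split the wild type and add 1 mM orthovanadate to one half.
2. Follow closed occupancy in new fields until it stops rising.
3. Lower the illumination until traces outlast both untreated closures and your three-minute target. Tally molecules that never close, and leave them out of dwell fits.
4. Distinguish reversible FRET drops from irreversible signal loss, which gives k_bleach. Then compute 1/τ_closed = 1/τ_observed − k_bleach.
5. Choose a well-populated trap whose lifetime clearly exceeds the untreated sample's. The fraction lasting three minutes is exp(−180/τ_closed), so retaining half requires about 260 seconds.

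If both fall short, do not treat transitions in either sample as necessarily false.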